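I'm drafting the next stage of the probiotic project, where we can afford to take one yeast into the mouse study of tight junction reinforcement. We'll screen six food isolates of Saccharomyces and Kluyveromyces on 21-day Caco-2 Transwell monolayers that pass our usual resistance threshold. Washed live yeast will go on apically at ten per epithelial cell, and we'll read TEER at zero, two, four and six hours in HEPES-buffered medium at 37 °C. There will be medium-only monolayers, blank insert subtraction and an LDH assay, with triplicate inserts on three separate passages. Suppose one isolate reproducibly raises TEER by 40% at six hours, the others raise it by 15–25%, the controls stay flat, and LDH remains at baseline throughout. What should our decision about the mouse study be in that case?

A reproducible 40% rise would be a real electrical effect, but the mouse study depends on its coming from tighter junctions. Flat controls argue against temperature drift and handling, three passages make a lucky batch unlikely, and baseline LDH argues against overt damage. I also doubt that settled yeast would add much resistance themselves. At ten per cell they form a thin, porous layer that current should pass around easily.

My concern is what those yeast do to the small apical volume over six hours. Washing removes their old medium, but they go on consuming glucose and making acid, and HEPES has limited capacity. Saccharomyces and Kluyveromyces isolates can differ considerably in growth and fermentation at 37 °C, so equal starting doses may leave the monolayers in quite different media. Neither medium-only wells nor blank inserts reproduce that.

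This matters because TEER combines current passing between cells with current passing through them. In a tight, mature Caco-2 monolayer, the route through channels and transporters can carry a meaningful share. Lower glucose or pH could reduce it, and acid can also reversibly reduce ion movement through existing junctions. Either could raise TEER with healthy cells and no better barrier to larger molecules. Your winner might then be simply the most active fermenter, an advantage I would not expect to carry over to a perfused, buffered gut. It may well be reinforcing junctions, but these results would look the same either way.

I would therefore treat it as the leading candidate and hold the mice for one more Transwell experiment. Keep all six isolates, since the ranking itself is in question. After the six-hour exposure, replace both compartments with fresh warm medium, let the readings settle alongside the controls, and measure TEER again. Then measure passage of a paracellular tracer such as 4 kDa FITC-dextran in that fresh medium, where acidity will not distort its fluorescence.

Take forward the isolate whose resistance gain persists and which most clearly reduces tracer passage. If that is the same one, I would be reasonably confident in spending the mouse study on it.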